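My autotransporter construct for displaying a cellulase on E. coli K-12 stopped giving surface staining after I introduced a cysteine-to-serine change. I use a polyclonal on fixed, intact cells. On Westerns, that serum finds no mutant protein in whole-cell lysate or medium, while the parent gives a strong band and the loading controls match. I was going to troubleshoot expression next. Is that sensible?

Yes, go ahead with expression. Hidden surface epitopes become a concern when cells are dark despite a normal Western band, because the protein exists and may be outside in an altered fold. Your mutant is missing even from denatured samples, so lack of protein explains the darkness, and protease shaving would have no band to follow.

Sequence the promoter and coding region, retransform, and blot an induction time course beside the parent to look for poor synthesis or degradation. Record "no detectable protein", and assess export once the mutant accumulates.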